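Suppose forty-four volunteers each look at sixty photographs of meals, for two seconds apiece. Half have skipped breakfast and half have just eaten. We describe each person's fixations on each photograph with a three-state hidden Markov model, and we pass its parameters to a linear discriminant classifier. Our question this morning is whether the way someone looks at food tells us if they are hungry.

Before we test anything, remember that each fit starts from a random guess. A handful of fixations constrains it poorly, so the seed can decide whether your result is significant, even averaged over sixty photographs. Shuffling labels won't warn you, because every shuffle reuses the same fits.

So write down at least ten seeds, and run the entire analysis under each. Refit every model, keeping the number and order of states consistent. Cross-validate photograph by photograph, learning the scaling, the first principal component and the classifier from training data alone, with both groups scaled together. Then shuffle hungry and fed among the volunteers about 2,000 times, repeating the cross-validation. Those shuffles should average near 50%. If they are well above it, hunt for leakage.

Your paper gets one row per seed, giving mean accuracy, median accuracy, shuffled accuracy and p-value. You never get to pick your favorite row. If only some are significant, call the finding fragile. If all agree, your computation is stable, although replication still takes new volunteers.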